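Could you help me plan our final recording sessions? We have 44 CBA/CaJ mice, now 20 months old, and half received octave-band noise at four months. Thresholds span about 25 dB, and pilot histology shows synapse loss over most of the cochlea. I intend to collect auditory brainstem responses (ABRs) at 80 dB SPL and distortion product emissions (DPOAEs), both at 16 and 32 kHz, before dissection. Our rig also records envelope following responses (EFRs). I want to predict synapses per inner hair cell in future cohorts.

Make 60 dB SPL your priority ABR level. Going loud to bypass outer hair cell differences sounds sensible, but with widespread loss like yours, wave 1 at 60 is the better predictor. It should trim about half a synapse from your error, leaving around two. Less spread of excitation may be the reason, though nobody is certain.

1. Try 60 on your highest-threshold mice first. If wave 1 is hard to see, increase averaging before you increase intensity.

2. Add 70 and 80 if anesthesia time permits. Treat each as its own candidate predictor, because collapsing them into a slope is unlikely to help.

3. Pair recordings with counts from the same frequency place and fit synapses = b0 + b1 × amplitude + b2 × DPOAE. Enter DPOAE threshold or its level at L2 = 40 dB SPL. You can omit that term for wave 1, but keep it for an EFR.

4. Record the EFR only if time remains. It can look superior beside an 80 dB ABR, yet roughly ties with 60, and combining them gains little. Use rectangular modulation at 1000 Hz, 70 dB SPL, full depth, and 25% duty cycle. Add the amplitudes at 1, 2, 3, 4, and 5 kHz and take 20 log10, with no noise-floor normalization.

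5. Judge models by root-mean-square error over repeated ten-fold cross-validation. Hold out whole animals, and pick the level inside each training set. Accept only models that outperform both the intercept alone and DPOAEs alone. Plot residuals by threshold, frequency, and noise history.

Treat 60 as a starting point, since the supporting evidence is narrow. Do not use the equation on newly exposed mice, where it will overestimate synapses inside focal lesions. Also, hair cell damage accompanies synapse loss, so accuracy alone cannot establish synaptic specificity.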